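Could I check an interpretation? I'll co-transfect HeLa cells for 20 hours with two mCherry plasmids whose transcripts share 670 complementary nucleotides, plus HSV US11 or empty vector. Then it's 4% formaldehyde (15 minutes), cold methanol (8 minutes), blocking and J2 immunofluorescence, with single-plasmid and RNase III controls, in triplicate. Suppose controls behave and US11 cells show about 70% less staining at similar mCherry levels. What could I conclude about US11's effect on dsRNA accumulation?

J2 recognises the shape of an RNA duplex and needs roughly 40 base pairs of accessible helix. Formaldehyde fixes bound proteins in place, and methanol permeabilises the cell without reliably stripping them off. So your signal measures the dsRNA that the antibody can reach.

That makes me think about US11 itself. It binds dsRNA through its C-terminal domain, which is part of how it keeps PKR from being activated. Would there be enough to cover a 670-base-pair duplex? Expressed from a plasmid for 20 hours, it could well be in large excess, with many copies sitting along each molecule. Masking would occur only in the US11 cells and would lower staining, exactly as you'd see if dsRNA were lost. It could plausibly account for the whole 70%.

Do the controls separate those possibilities? The single plasmids show that the signal needs both strands, and RNase III shows that it comes from duplex RNA. Similar mCherry argues against poorer transfection. But all of those would look the same whether the duplex was absent or coated.

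So you could conclude that US11 reduces J2-detectable dsRNA, but you couldn't say that it reduces accumulation. The amount might be unchanged, or even higher if binding protects it.

I'd remove the protein and measure again, using proteinase K, RNA extraction and a J2 dot blot with equal RNA loading and an RNase III control. Complementary strands can anneal during extraction, so include a sample made by mixing the two single-plasmid cell populations at lysis. A titrated protease treatment of fixed cells before staining would be a useful companion. If the difference disappears once protein is removed, that points to masking. If it persists in purified RNA, with little signal from the mixing control, you have a good case for less dsRNA.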